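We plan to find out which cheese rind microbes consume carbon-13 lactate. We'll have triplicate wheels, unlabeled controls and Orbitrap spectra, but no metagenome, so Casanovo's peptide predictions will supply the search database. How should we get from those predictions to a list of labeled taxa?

Your candidates will be contending for something fixed, since each spectrum gets one assignment. Whenever a supply is shared, extra claimants can displace the one you want. A drug added outside cells can slow another's export, possibly by entering and occupying the transporter both use.

Here the rivals are wrong sequences with the right mass, fitted to your own spectra. I suspect they would outscore some true peptides and hide lactate consumers, though rind needs its own check.

Filter before searching, because deleting a wrong match afterward doesn't restore the right one. Pool predictions from the unlabeled controls, keep scores above 0.99, and search them as intact peptides at a 1% false discovery rate. Then repeat the search at several cutoffs, and choose whichever gives the most labeled peptides that occur in two or more samples and match plausible organisms.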